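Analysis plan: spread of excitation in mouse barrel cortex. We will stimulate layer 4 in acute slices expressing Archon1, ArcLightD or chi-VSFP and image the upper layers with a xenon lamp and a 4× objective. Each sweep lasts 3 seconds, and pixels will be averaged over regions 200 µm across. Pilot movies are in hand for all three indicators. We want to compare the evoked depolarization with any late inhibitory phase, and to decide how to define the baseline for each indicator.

The natural first choice is a constant prestimulus baseline for Archon1, given its published photostability, with fading corrections reserved for the others. That reputation comes from laser-lit single cells and does not predict drift in lamp-lit tissue. Here Archon1 may be the dimmest and fade most, by several percent per sweep, enough to mimic late inhibition. Background fluorescence is a plausible but untested cause. The evidence for this ranking is limited, so we will measure all three.

In every field, we will record unstimulated sweeps with identical lighting and duration. From unfiltered traces we will report resting brightness, absolute loss and percentage loss, 100 × (F_start − F_end) / F_start. Unlabeled slices imaged through each filter set will show the background contribution.

Responses will be calculated as (stimulated − unstimulated) / resting fluorescence. The same correction must flatten a separate unstimulated sweep, and we will not interpret a late phase that is no larger than the remaining error. Response size and drift will be ranked separately, since Archon1 could be highest on both.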